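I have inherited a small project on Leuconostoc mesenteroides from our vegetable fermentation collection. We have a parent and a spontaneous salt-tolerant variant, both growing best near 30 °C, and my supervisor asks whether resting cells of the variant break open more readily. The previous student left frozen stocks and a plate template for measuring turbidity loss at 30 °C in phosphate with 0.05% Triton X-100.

Salt tolerance might involve the membrane, and Triton would permeabilize that membrane in both strains. Following the template could thus wipe out the difference I am looking for. Yet buffer alone at the growth optimum might give me two nearly flat lines, which would tell me little. I need to encourage lysis without detergent, so plain buffer at a moderately higher temperature becomes a main test. I will start with 37 °C.

For each strain, I will wash three independent exponential cultures and suspend them in 50 mM potassium phosphate, pH 7.0, at an OD600 around 0.7. Each goes into wells with and without Triton on separate 30 and 37 °C plates. If reader time is scarce, the warmer plate takes priority. From blank-corrected readings every quarter hour, I will plot 100 × (1 − ODt/OD0) and ask, condition by condition, whether the strains differ by more than their cultures do.

This approach rests on limited lactococcal evidence, so I must check that warming actually increases Leuconostoc lysis and that any gap recurs with fresh cultures. Behaviour in fermenting vegetables remains a separate question.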